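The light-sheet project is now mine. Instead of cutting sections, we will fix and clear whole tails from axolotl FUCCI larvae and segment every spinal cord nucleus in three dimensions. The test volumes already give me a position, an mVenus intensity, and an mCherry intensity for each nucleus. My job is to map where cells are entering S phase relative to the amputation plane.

My first thought was to plot every two-color nucleus. But this reporter has a second overlap, from G2/M through mitosis, so an apparent zone of S entry could be cells preparing to divide. Imaging in three dimensions doesn't resolve that.

I need an EdU channel, and the timing is what counts. Cells at G1/S haven't incorporated any yet. Cells at G2/M will have it only if exposure began while they were still replicating. I'll therefore label right up to fixation for somewhat over the 9 hours or so that G2 plus M takes, stopping before labeled daughters reach G1/S.

After flagging condensed mitotic chromatin, I'll map EdU-negative double-positives as G1/S and EdU-positive ones as G2/M, dividing by total nuclei in each distance bin.

Poor staining deep inside would mimic G1/S, so mitoses and most mCherry-only nuclei must be labeled at every depth. Unlabeled mitoses throughout would mean extending the pulse, and many labeled mVenus-only nuclei would mean trimming it.

Since reports elsewhere are inconsistent, I'll also verify both overlaps in live cells.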